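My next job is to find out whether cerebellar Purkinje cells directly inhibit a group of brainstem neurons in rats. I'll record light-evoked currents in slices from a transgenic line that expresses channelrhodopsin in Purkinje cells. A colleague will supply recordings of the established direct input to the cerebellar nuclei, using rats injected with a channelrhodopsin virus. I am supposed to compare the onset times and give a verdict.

What catches my eye is that my opsin comes from a transgene while the benchmark's comes from a virus. In mouse striatum, inhibitory currents from dopamine axons start later with Ai32 than with viral delivery. Whether rat Purkinje axons behave similarly is unsettled, but such a lag could pass for another synapse.

So I'll record the nuclear input in our transgenic rats under my own conditions. I'll measure onset sweep by sweep, then compare cell means and standard deviations separately, since small jitter can coexist with a fixed delay.

Is that sure to work? No. It removes the route mismatch, but matching latency and low jitter only support a direct connection, and a late, steady response wouldn't prove a relay. If I see scatter and failures, varying light power is my first move.

Before merging any latencies, I'd record the known input in several rats per route with identical strong flashes, check for drift, and require confidence intervals excluding any difference that would change my verdict. Until then, I'll use the transgenic reference alone.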